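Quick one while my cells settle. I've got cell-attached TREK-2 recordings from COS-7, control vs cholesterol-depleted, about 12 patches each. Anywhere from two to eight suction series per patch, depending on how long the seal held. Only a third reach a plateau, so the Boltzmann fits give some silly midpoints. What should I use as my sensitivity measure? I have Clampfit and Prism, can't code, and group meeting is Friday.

Use the suction needed to reach a fixed activity criterion, with one value per patch. It needs no plateau, whereas a Boltzmann midpoint is poorly constrained without one.

- Take the first technically sound series from every patch, since repeated suction changes the membrane and your patches had unequal numbers of runs.
- In Clampfit, measure mean current over the same window at each pressure, subtracting the pre-step current.
- Choose one criterion for both groups, clearly above resting fluctuations and reached by nearly every patch. Interpolate between the two steps that straddle it.
- Plot every patch in Prism, show medians and use a Mann-Whitney test. Rank patches that completed the series without crossing as least sensitive, and report early ruptures separately.

Patches with more channels cross sooner, so call this an apparent activation threshold. Show current against pressure alongside it, plus resting activity, which depletion may itself change. If openings are resolvable, NPo works in place of current. Avoid normalizing to the largest response in unsaturated patches, because that mostly reflects when the seal broke.

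For Friday, those plots are enough, with midpoints from the saturating third as a supporting check. Colour the points by recording day and confirm that pipette resistances match between groups, since either could mimic a treatment effect.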